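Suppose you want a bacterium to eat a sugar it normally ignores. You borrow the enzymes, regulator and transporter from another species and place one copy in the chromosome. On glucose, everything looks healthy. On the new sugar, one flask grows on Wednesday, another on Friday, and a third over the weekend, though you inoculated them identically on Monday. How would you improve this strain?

Those flasks disagree about when to start, and that is your clue. A pathway that is merely slow should be about equally slow every time. Scattered starts suggest that each flask is waiting for a mutant, perhaps one that has broken something you put in. More transport or stronger expression could make matters worse.

Take Pseudomonas taiwanensis with a xylose isomerase module that includes XylE. It grows well on arabinose given just E. coli araCBAD. Include the transporter gene araE and growth suffers, even with one copy and the native promoter. Overexpression on induction is the likely reason, though that remains unmeasured.

Results from different labs are mixed, so check your own cells. Purify colonies from separate late flasks, confirm that they now start promptly, and sequence the cassette. If one gene keeps acquiring stops or frameshifts, remove it. If you find missense changes, use a deletion to ask whether its function is still needed. Finally, make the change in the unevolved parent. You have your explanation when both lag and growth rate match the mutants.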